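Dear student,

A virologist would naturally assume that the buffer which best preserves a mouse retrovirus's core also lets it copy its RNA best. Yet extra IP6, a stabilizer, preserves the core without restoring full DNA synthesis, for reasons still unknown. A system can pass an undemanding test and be unable to do its job. That brings me to your project.

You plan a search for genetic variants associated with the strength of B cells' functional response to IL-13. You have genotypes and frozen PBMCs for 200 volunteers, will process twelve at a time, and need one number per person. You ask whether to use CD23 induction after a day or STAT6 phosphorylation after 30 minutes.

Like a preserved core, phosphorylated STAT6 can be present with little product to follow. Here we know a reason. People make differing amounts of an IL-13Rα1 isoform with a shortened tail, which sets off phosphorylation but restrains later responses. Those rich in it could be scored too highly, and you could miss variants that act beyond the first signal.

Make CD23 your trait. Split each person's B cells between medium alone and 20 ng/mL IL-13, and at 24 hours take the difference in the percentage of live B cells bearing CD23. Try several doses first, going lower if almost all turn positive. Save an aliquot for pSTAT6, to help interpret the low scorers.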